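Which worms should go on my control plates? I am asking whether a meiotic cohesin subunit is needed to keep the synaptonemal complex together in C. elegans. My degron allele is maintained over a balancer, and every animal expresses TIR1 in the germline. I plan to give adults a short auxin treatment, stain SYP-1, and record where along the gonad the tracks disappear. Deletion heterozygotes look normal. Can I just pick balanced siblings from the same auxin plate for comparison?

Pick them, but score them as a partial-loss group. Your negative controls should be degron homozygotes without TIR1, given the same auxin treatment, because none of their cohesin gets destroyed.

The deletion only tells you that one allele supplies enough protein to build a normal structure. Your balanced worms build theirs with a mixture of tagged and untagged subunits, and auxin then pulls the tagged ones out. With cohesin, this can produce around half of the complete defect, so subtracting those worms could halve your answer. One unproven explanation is that each attachment needs several intact complexes.

Set up a parallel strain without TIR1 to supply both homozygous and balanced controls. Confirm that tracks formed normally before treatment, score about 30 gonads per genotype, and compare each treated group with its matching control by a Mann-Whitney test. Also expose untagged TIR1 worms to auxin to check toxicity.

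The support for this comes from fly oocytes, and other labs report mixed outcomes. Comparing balanced worms with and without TIR1 will show whether it applies to yours.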